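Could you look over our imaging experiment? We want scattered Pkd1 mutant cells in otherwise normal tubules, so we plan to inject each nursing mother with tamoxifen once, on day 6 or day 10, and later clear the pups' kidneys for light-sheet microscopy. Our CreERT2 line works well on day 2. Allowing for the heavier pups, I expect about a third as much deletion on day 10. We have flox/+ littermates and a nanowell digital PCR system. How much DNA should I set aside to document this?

Set aside enough to measure 1% deletion or less. With a single dose through milk, measured Pkd1 deletion can decline far more steeply than weight gain suggests. The cause is unknown and the late levels are poorly pinned down, so pilot days 6 and 10 in several litters, alongside day 2 and uninduced controls.

Use kidneys from your Cre-positive flox/+ pups. The usual calculation is percent deletion = 200 × (1 − R/R0), where R is the ratio of copies inside to outside the floxed region and R0 is the wild-type ratio. At 1%, the ratio moves only about 0.005, which ordinary scatter will hide. Excised DNA that survives as circles can also make deletion look smaller, whether you partition into nanowells or droplets.

For every induction age, therefore, count the recombined chromosomal junction too, using an assay calibrated on known mixtures. Each 100 ng contains about 17,000 floxed copies, or 170 junctions at 1%. Because some volume goes unread, reserve several hundred nanograms and combine wells until you have at least 100 positives.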